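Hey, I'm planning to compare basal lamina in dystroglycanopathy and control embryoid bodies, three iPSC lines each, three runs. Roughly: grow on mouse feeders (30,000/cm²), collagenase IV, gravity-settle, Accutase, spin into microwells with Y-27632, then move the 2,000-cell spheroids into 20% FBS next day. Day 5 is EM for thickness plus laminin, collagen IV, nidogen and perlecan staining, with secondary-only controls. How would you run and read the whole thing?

Let's start with what ends up in each spheroid, since feeders make matrix too. We plate 30,000 feeders/cm² against roughly 200,000 to 300,000 iPSCs/cm² at harvest, so about a tenth of the cells are mouse. Collagenase lifts colonies preferentially, and those clumps settle in minutes while single fibroblasts mostly stay suspended. If we remove roughly 90%, we carry about 20 feeders per 2,000-cell spheroid.

Could those mask a defect? They would have to supply a substantial part of a sheet covering the whole spheroid. Assuming they're mitotically inactivated, we have a few dozen at most, making mainly fibronectin and fibrillar collagen, against hundreds of outer endoderm-like cells specialised for secreting laminin and collagen IV. Mouse matrix also wouldn't restore glycosylation of the patients' dystroglycan. We might get local patches, but a shifted group comparison is unlikely, so I'd keep the feeder steps.

Differentiation speed matters more. A line that forms its outer endoderm a day or two late has lost much of a five-day assembly window, and could show thin lamina for that reason alone. We can check this by adding GATA6 or SOX17 staining and comparing similarly sized bodies with similar endoderm coverage.

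So I'd run it as planned, with patients and controls together in every run. On day 5, we stain equatorial sections and score continuity and intensity of all four proteins beneath the outer layer, against the secondary-only background. For EM, we expect a sheet very roughly 50 to 100 nm thick, measure only where the adjacent membrane is crisply cross-sectioned, and record gaps and detachment separately. Controls should form a largely continuous lamina. Patients may too, because integrins also anchor laminin, so normal staining wouldn't exclude an ultrastructural defect. A consistent difference across the three patient lines, with comparable endoderm, supports altered basal lamina assembly.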